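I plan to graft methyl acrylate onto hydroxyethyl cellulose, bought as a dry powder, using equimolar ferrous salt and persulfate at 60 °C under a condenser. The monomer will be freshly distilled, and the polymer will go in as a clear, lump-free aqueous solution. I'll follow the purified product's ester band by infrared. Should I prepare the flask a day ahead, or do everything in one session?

Storage inhibitor is the usual worry, but distillation takes care of that.

A starting material that has been dried does raise the question of access, since reagents miss whatever is shut away from them. A cysteine on the inner face of a cell membrane, for instance, escapes modification until detergent lets the reagent through. Dried, mercerized peel cellulose barely grafts without 24 hours in water, probably because its pores have closed.

But that requires a solid with an interior. Your polymer will be dissolved, with water already around its chains and no pores to reopen. Do everything in one session: make your solution, warm it, and add the initiator and then the monomer. A day of swelling has nothing to act on.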